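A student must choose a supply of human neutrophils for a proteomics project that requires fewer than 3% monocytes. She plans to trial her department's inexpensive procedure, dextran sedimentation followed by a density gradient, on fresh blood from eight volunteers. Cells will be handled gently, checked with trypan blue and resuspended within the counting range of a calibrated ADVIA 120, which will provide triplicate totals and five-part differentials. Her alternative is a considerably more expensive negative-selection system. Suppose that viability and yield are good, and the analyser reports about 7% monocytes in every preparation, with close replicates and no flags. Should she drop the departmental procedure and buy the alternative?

Seven percent is well over her limit, so it matters whether those events really are monocytes. Poor viability, counting outside the working range and random error are largely dealt with by her design. Close replicates only establish precision, however, and a consistent misclassification would replicate just as well.

The result itself would surprise me. Monocytes are less dense than neutrophils and should mostly stay at the gradient interface with the lymphocytes, while the usual leukocyte contaminant in the pellet is the eosinophil. Careless harvesting can carry mononuclear cells over, but I'd expect that to vary between preparations and to bring lymphocytes along. Nearly the same monocyte fraction from eight donors makes me suspect the measurement.

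The ADVIA 120 separates these populations largely by light scatter and peroxidase staining, using classification designed for whole blood. Monocytes occupy a region of weaker peroxidase staining next to the neutrophils. Dextran exposure, centrifugation, washing and removal of plasma can alter neutrophil size, granule content or staining behaviour, so a tail of true neutrophils could plausibly fall into the monocyte region. Those cells would still exclude trypan blue, and the instrument needn't raise a flag. Gentle handling reduces the risk of activation, but neither that nor routine calibration validates a differential on purified cells.

I can't be certain of this from the counts alone, but I think an inflated monocyte reading is likely enough that it shouldn't decide an expensive purchase. The same artefact might even affect the negatively selected cells.

She should keep the departmental procedure for now and check several of the same preparations by flow cytometry, identifying monocytes as CD14 bright and CD66b negative. If they are reliably below 3%, the cheap method meets her requirement. She should buy the alternative only if that independent count confirms the excess.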